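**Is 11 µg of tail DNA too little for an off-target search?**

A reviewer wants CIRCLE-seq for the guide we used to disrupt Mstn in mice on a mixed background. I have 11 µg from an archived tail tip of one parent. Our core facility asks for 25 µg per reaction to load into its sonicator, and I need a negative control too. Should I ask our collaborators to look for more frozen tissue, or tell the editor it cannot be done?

**Accepted answer**

Before doing either, ask the core to replace sonication with enzymatic fragmentation. Cas9 cleavage itself uses just 250 ng of circles. The core's minimum allows for losing about 99% along the way, and enzyme-fragmented DNA can survive well enough that 3.5–4 µg fills a reaction.

Give them expendable tail DNA purified like your archived sample, with both in buffer free of EDTA, which would inhibit the digest. They should run a time course aiming for 300 bp, make circles from about 4 µg, and report nanograms out divided by nanograms in. You need 500 ng from 11,000 ng, so anything comfortably above 4.5% means you can go ahead. Below that, contact your collaborators. The advantage has had little independent checking, which is a good reason to practise before using an irreplaceable tube.

In the final data, Mstn should be among the strongest sites, and the consensus should resemble your guide and PAM. Watch for occasional artificial joins between nearby opposite strands. Give the reviewer amplicon results for the candidates alongside wild-type controls, where roughly 0.1% background is normal.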